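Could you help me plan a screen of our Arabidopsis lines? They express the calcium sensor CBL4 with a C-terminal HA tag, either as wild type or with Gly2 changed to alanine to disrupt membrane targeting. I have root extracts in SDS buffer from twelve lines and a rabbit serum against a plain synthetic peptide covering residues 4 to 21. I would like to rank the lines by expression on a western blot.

Your immunogen sits right beside Gly2, which is myristoylated in wild-type CBL4 and missing from the mutant. A serum against an unmodified peptide can be almost blind to the acylated form, even after SDS treatment and even though the peptide omits that glycine. Expect that wild-type lines may give weak or absent bands despite good expression.

Rank the lines with anti-HA, whose epitope is far from the lipid. If you also want to use the serum, test it first.

1. Run twofold dilutions of one wild-type and one mutant extract on duplicate blots.
2. Probe one blot with serum and the other with anti-HA.
3. Within the linear range, divide serum signal by HA signal for each extract.
4. Divide the wild-type ratio by the mutant ratio.

A value well below one means that the serum undercounts wild-type protein. A value near one clears it, provided intact mass or tritiated myristate labeling confirms that the wild type is modified. Evidence for this masking is limited, so your serum may well pass.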